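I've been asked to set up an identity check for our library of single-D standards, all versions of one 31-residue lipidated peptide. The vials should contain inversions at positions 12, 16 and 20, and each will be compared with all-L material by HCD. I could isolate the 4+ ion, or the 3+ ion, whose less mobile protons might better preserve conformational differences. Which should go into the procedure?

The second option has an attractive story behind it, but that story is a prediction about sensitivity, and I'd be building a test on it. Where a mechanism isn't understood, a plausible argument can select conditions in which unlike samples look alike. Inspecting the control won't expose this, because it takes two different samples to show discrimination.

My vials all have the same mass, so intensity patterns are all I have. For this kind of peptide, the known behaviour runs against the proton argument: 4+ shows central sites, while 3+ gives good fragmentation without locating them. The reason is unknown. With 3+, I could fail to spot swapped vials or reject correctly made ones.

So I'll specify 4+, starting at 20% normalised collision energy, with about twenty spectra per vial. I'll normalise to the summed matched fragments, subtract the all-L values, and find the strongest significant increase among doubly charged y ions. It should fall one or two bonds C-terminal to the inversion, around y19 or y18 for position 12, y15 or y14 for 16, and y11 or y10 for 20. Each result will be recorded as a window of about three residues.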